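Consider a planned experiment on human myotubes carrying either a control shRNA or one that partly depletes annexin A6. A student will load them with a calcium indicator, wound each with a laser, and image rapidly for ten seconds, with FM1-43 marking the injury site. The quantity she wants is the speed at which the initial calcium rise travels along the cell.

1. Brief recording is the usual approach, but when does it fall short?

It can understate repair failure. In one annexin-A6 knockdown line, about half of dye traces are indeterminate, yet most wounded cells detach within an hour. Labs' findings differ, so anyone estimating repair should check their own cells, adding controlled attachment and viability scoring if traces are unclear.

2. Does that affect this measurement?

No. Later detachment cannot change how fast calcium spread in the first seconds.

3. What should she do?

She should keep the ten-second recordings and calculate speed from the front's position over time.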